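Can a culture change its score without any cell changing its edit? After gene editors are delivered with polyethylenimine, the edited share can decline, probably because the best-transfected cells are also the most poisoned, and others outmultiply them.

In yeast, a CRISPR plasmid with two GAL1 promoters yields large colonies that are seldom the best edited. They have probably recombined away the taxing editor. Both systems seem to reward cells spared the work under study.

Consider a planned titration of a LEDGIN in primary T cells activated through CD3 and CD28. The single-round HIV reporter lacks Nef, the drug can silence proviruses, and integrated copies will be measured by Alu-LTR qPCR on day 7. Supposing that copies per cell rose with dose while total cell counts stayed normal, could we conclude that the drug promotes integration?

This measurement follows days of growth, so it combines how often an event happened with how well the affected cells fared afterwards. Cells transcribing viral genes appear to lose ground, much as actively editing cells do. Uninfected neighbours keep total counts normal, and silenced carriers keep pace with them. The vehicle culture could thus begin with the most proviruses and finish with the fewest.

The conclusion would be unjustified, because even an integration-specific assay can give an inverted curve on late samples. Measure Alu-LTR copies per cell around day 3 for the integration curve, then again around day 7. Calculate retention as late divided by early. If vehicle retained a quarter and treated cells retained everything, day 7 would overstate residual integration fourfold.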